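A treatment can wreck most of a specimen and still spare the one feature that you need to see. Take the detergent Empigen, which is often expected to strip from RNA any protein that isn't directly bound or crosslinked. One assembly, the exon junction complex, clamps around spliced RNA and stays put. You can retrieve the RNA even through an indirectly bound subunit, so crosslinking is a workaround for a loss that was only assumed. Keep that in mind as we turn to flowers.

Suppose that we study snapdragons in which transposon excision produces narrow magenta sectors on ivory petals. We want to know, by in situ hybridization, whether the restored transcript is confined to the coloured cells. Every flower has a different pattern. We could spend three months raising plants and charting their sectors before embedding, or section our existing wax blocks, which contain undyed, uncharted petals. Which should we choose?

The case for starting again rests on information supposedly destroyed by preparation, and such losses are easily overestimated. Here the solvents correspond to Empigen, the sectors to the bound complex, and the charts to crosslinking. We might spend three months replacing usable material.

For reasons unknown, snapdragon anthocyanin can come through fixation, dehydration and embedding with its pattern visible. Its durability ends sooner than the complex's, however, because the colour goes during dewaxing and hybridization, before our final readout.

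So start with the blocks. Retention may vary with protocol, so examine one unstained section under brightfield, and raise new plants if the colour is missing or smeared. If the sectors are clear, photograph each section with its wax in place, noting its orientation. Then hybridize, photograph the same fields, and overlay each pair using veins and distinctive cells.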